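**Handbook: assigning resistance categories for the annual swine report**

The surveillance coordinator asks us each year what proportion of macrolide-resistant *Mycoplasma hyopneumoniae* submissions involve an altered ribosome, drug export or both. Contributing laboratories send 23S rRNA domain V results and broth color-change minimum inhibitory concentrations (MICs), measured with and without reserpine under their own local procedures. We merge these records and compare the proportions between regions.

Pooling the records as received could create a regional excess of efflux that really reflects one laboratory's reserpine dose.

1. **Obtain the final concentration first.** The 20 µg/mL used for other mycoplasmas impairs growth in this species, delaying color change and potentially understating the MIC.
2. **Hold records lacking proof of normal growth.** This includes those at 10 µg/mL. The bias is of unknown size and cannot be subtracted.
3. **Request repeats at 5 µg/mL with reserpine-only and solvent-only controls.** Decreases of several hundredfold remain possible at this gentler dose.
4. **Require a local tolerance check, because field evidence is lacking.** Contributors should compare 0, 5, 10 and 20 µg/mL at about 10⁶ CFU/mL, with matched solvent and no antibiotic. Accept the highest dose giving undelayed color change and overlapping daily counts through 96 hours. If none passes, they must test lower.
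5. **Divide the plain MIC by the reserpine MIC.** Reproducible values of four or greater conventionally indicate probable efflux.
6. **Assign categories with the sequence in view.** Target mutants may shift little despite pumping, so describe small or absent shifts as "efflux not demonstrated." List held records separately so they do not distort regional proportions.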